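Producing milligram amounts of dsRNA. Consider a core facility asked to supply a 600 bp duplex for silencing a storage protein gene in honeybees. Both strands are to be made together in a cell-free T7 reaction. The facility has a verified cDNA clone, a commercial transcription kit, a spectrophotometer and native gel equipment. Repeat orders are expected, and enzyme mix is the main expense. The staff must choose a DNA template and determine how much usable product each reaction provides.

Most people would first place the target between two inward-facing T7 promoters. This sacrifices much of the yield, probably because opposing polymerases interfere. The most valuable change is to point the promoters outward and give each its own target copy, which typically provides about three to seven times as much dsRNA.

Assemble the insert from left to right as follows.

1. Begin with three leftward terminators, such as T7, rrnB T1 and T7.
2. Place the target next, with sense on the top strand.
3. Add a leftward T7 promoter, a spacer of about 225 bp, and a rightward T7 promoter.
4. Add the target again, in the same orientation.
5. End with three rightward terminators.

Inverting one copy would make both promoters produce the same strand. Because direct repeats can hinder synthesis, build the halves separately if necessary, and confirm that both survive cloning.

Linearize within the backbone so that the terminators stay attached. Transcribe 250 fmol of template per 20 µL for two hours at 37°C, treat with DNase and RNase T1, and purify. Trimming is essential, since tandem terminators leave single-stranded tails of varied length. Cutting at the outer target ends for run-off transcription keeps the advantage of outward promoters, but gives more apparent multimers than terminators with trimming.

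Measure the product only after purification, so that unpaired RNA is not counted:

dsRNA (µg) = A260 × 46.5 × dilution factor × volume (mL).

On a native gel, slower bands suggest multimers and faster bands suggest shorter duplexes. Estimate the full-length fraction, and calculate production volume from the full-length yield.

The evidence spans few targets and one set of conditions, and longer incubations might narrow the gap, so pilot both layouts before scaling up. The advice also does not transfer to production inside E. coli, where inward-facing promoters tend to do somewhat better at this length.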